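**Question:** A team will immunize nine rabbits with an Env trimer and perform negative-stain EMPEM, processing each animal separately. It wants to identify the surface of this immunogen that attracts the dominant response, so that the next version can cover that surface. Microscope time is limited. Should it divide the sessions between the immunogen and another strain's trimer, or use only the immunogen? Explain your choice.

**Model answer:** One unusual rabbit might be feared to skew the result, but separate processing would expose any outlier. More interesting is the use of one antigen to survey many antibodies, since major specificities probably eclipse minor ones. A matched Env trimer can indeed omit gp41 responses that a heterologous trimer displays, so an inventory needs both maps.

Such omissions may well happen here. They would matter, however, only if the decision depended on minor responses or on an epitope being untargeted. This team wants the dominant response on its own immunogen, and finding further subdominant antibodies wouldn't change that. Another strain might even fail to bind the antibodies of greatest interest.

The team should use only the immunogen. It should incubate 15 µg with 0.5–1 mg of each rabbit's Fab overnight, isolate complexes by size exclusion, and choose the surface most consistently and heavily occupied across animals.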